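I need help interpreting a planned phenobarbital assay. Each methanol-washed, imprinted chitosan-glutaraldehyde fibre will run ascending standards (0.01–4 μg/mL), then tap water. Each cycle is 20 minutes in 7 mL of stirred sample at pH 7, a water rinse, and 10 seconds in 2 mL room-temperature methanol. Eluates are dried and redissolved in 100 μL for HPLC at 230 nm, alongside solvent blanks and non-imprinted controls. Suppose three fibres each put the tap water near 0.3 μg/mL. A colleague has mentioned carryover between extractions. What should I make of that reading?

What strikes me first is the timing: the fibre loads for 1,200 seconds and elutes for 10. Diffusion distance scales with the square root of time, so at similar diffusivities the methanol reaches only about a tenth of the depth available during loading. Two millilitres can easily dissolve the drug, but release would need to be roughly a hundred times faster than uptake. A very thin, open coating might manage that, but methanol swells chitosan poorly, so I expect substantial phenobarbital to stay behind.

Would it be enough? The tap water follows the 4 μg/mL standard, and 0.3 is only 7.5% of that on a linear calibration. The standard contains 28 μg. If, as a rough illustration, the fibre holds 1 μg and each elution removes 30%, that standard delivers 300 ng and leaves 700 ng. The next eluate needs only about 23 ng to read as 0.3 μg/mL. Even if nearly 90% of the residue leached into the tap water, enough would remain.

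By comparison, real phenobarbital in tap water would ordinarily be at nanograms per litre, whereas this reading is 300,000 ng/L. A coeluting substance absorbing at 230 nm is possible, but tap water is unlikely to supply that much.

The controls don't reassure me. Solvent blanks never touch the fibre, non-imprinted coatings should retain less and so mimic selective detection, and ascending standards can hide carryover within a smooth curve. All three fibres share the same history, so they would agree.

I would read the 0.3 μg/mL as probable carryover and would not report it as contamination. I would run purified water through a full cycle straight after the top standard, expecting a similar peak, and tap water on a fresh fibre, expecting none. Then I would extend elution to perhaps 10–15 minutes, repeat it until fibre blanks are clean, and recalibrate.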